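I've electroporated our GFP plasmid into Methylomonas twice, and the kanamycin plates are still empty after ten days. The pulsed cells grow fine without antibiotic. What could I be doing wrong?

My best bet is that your Methylomonas is cutting up the incoming DNA, provided the plasmid can replicate there at all. Growth without antibiotic only shows that some cells survived, and ten days is normally long enough to see colonies.

- Restriction is a common barrier to plasmid prepared in E. coli. Its methylation can help or hurt depending on the recipient, so compare equal amounts (0.5 to 1 µg) of desalted DNA from hosts with both Dam and Dcm (TOP10), Dam only (BL21) and neither (JM110). Unmethylated DNA helps if your strain attacks methylated DNA, but can fail if those marks protect sites it would otherwise cut. Plasmid reisolated from your own strain is better still, once you have a transformant.
- The backbone may be unsuitable, so check the map first. Origins such as pUC, ColE1 and p15A are not expected to replicate, and an IncP vector such as pAWP78 is a good replacement.
- Recovery may be too short or selection too harsh. Allow overnight recovery with methane and no antibiotic, then plate all the cells on the lowest kanamycin concentration that stops the parent growing, testing 10 to 50 µg/mL.
- Too little DNA may be getting in. Wash mid-log cells three times in cold water, concentrate them about 100-fold, and start at 1.5 kV, 25 µF and 200 Ω in a 1 mm cuvette. Expect about 4 to 5 ms.
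- The GFP construct may be toxic, in which case a weaker promoter should help.

Next time, run your plasmid alongside an empty IncP vector from the same E. coli host and a no-DNA control, and plate dilutions without antibiotic to measure survival. If only the empty vector works, suspect your backbone or insert. If neither works despite good survival, restriction or poor uptake is likelier.

I would also set up a conjugation from E. coli S17-1, provided your plasmid has an oriT, since this often gets past restriction. Mate for two days under methane on mineral agar with 10 to 15% nutrient broth, then select on mineral agar with kanamycin. Restreak to remove the donor and confirm by PCR, because real transformants may be dim.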